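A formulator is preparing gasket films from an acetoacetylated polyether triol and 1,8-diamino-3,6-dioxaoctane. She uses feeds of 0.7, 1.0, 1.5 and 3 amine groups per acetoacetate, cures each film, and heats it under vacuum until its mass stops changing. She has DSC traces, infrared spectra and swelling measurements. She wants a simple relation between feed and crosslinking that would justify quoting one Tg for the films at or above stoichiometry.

Tg in such a series rises with the fraction of sites joined into bridges, and each bridge uses two acetoacetates and one diamine.

Take N sites and feed ratio r. Below stoichiometry, complete reaction gives rN/2 bridges. Above it, pendant amines appear, but transamination converts two pendant groups into one bridge and one free diamine. Stripping removes that diamine, driving the count toward N/2. The ideal bridged fraction is therefore min(r, 1), and Tg rises to a plateau.

This derivation fails if pendant amines become trapped by cyclizing onto their own enamines. That probably happens with excess 1,3-diaminopropane, whose six-membered aminal survives stripping and lowers Tg. Ring size is n + 3 for n spacer atoms. Her spacer has eight, giving an unfavorable eleven-membered ring, so the usual count applies.

She should confirm enamine bands near 1649 and 1597 cm⁻¹, check that swelling and Tg agree within repeatability from 1.0 upward, and quote the mean plateau Tg with its transition width.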